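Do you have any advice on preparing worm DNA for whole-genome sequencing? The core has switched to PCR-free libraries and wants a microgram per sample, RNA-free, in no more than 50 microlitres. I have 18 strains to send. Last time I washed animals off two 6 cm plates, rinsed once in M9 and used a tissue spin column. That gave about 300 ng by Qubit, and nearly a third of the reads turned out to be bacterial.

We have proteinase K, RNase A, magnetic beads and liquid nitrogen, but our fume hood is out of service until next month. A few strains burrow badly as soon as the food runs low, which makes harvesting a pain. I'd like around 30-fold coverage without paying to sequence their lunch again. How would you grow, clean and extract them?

I'd grow more worms, wash them by settling, and salt out the DNA, which needs no hood. Use three 10 cm plates per strain, made with 1% agar plus 0.7% agarose to discourage burrowing. Seed with concentrated OP50 and harvest while a little food remains.

Settle the worms in 15 ml of cold M9 three times, rock for 30 minutes at room temperature to clear their guts, then wash twice more. Freeze 50 to 100 microlitre pellets in liquid nitrogen. Bleach contaminated strains before expanding them.

Digest in 600 microlitres of 100 mM Tris pH 8.5, 100 mM NaCl, 50 mM EDTA, 1% SDS and 0.2 mg/ml proteinase K at 56°C until the carcasses disappear. Cool, add RNase A to 0.1 mg/ml and incubate for an hour at 37°C. Add half a volume of 7.5 M ammonium acetate, chill, spin hard and precipitate the supernatant with an equal volume of isopropanol. Wash with 70% ethanol, redissolve, repeat the RNase, and clean up with beads, eluting in 50 microlitres of 10 mM Tris. Your columns also work if you split each pellet over two and concentrate with beads.

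Try two strains first, expecting several micrograms by Qubit and no RNA smear on a gel. Order about 4 Gb each to leave 30-fold after filtering.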